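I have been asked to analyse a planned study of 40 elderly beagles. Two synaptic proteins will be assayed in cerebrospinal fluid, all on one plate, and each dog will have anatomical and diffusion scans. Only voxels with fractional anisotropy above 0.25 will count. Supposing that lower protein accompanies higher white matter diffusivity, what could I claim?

Batch effects are the obvious worry, but there is only one plate. What bothers me is that both numbers depend on their surroundings as well as their targets, and differing surroundings can pass for differing biology. In cell lysate, leftover nucleic acids mimic protein binding in a fluorescence assay, probably by thickening the solution.

Old dogs vary in ventricle size. As suspected in people, roomier ventricles might dilute the proteins and add freely diffusing water to nearby voxels, even those passing the cutoff. I could mistake that negative slope for linked synaptic and white matter injury.

Before claiming anything, I will regress ventricular on intracranial volume, then refit each protein and region with the standardised residual added. I will compare coefficients and confidence intervals in the same dogs. If a slope holds, I can call it independent of ventricular size. If it largely disappears, I must say that it cannot be distinguished from enlargement.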